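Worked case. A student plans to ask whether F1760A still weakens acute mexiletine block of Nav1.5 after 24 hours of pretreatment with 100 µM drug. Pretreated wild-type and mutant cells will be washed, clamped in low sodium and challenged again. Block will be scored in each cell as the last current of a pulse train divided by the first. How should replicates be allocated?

The design combines prolonged exposure with a mutant selected for an immediate effect. Such a mutant can remain sensitive to a drug's slower action, probably because that action uses other contacts. Indeed, mexiletine raises F1760A current over a day, and Y1767A would be the first choice for testing that rise.

This could mislead only if the conclusion depended on the amount of current. Here, extra channels multiply the first and last responses equally and cancel from the score. The question concerns acute block, for which F1760A is appropriate.

The student should keep the two constructs and allocate replicates as usual. Record similar numbers of each from several independent transfections, interleave them on each day, and set the sample size from pilot variance in the pulse ratio. Compare constructs with cells nested within transfections.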